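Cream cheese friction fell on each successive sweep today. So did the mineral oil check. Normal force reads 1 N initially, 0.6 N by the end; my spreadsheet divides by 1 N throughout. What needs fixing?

Both the calculation and the load control need fixing. Dividing by 1 N when the load is really 0.6 N makes the friction coefficient 40% too low, and the same decline in mineral oil points to the setup rather than the cheese. Divide each friction force by the normal force recorded at that point, keeping any geometry factor for your attachment.

Most likely, the method sets 1 N and then holds a fixed gap, so the load decays as the specimens relax or bed in. Switch on normal force control in every interval, including pauses, and let the contact settle under load for a few minutes before sweeping. If control is already on, check that a travel limit or wide tolerance isn't stopping it from adjusting.

The other candidates are a slipping ball or holder, thermal movement and sensor drift. To separate them, hold an oiled contact at 1 N and fixed gap for ten minutes without rotating, then lift clear. A decay that levels off suggests relaxation. Sudden steps suggest slippage, so reseat and tighten everything. If the unloaded reading doesn't return to zero, the sensor has drifted and the logged forces are suspect too. For drift or thermal movement, allow about 30 minutes at temperature and zero out of contact before each loading.

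Provided the zero holds, recalculate the oil sweeps first. If they come together, load loss explains the trend. They may not overlap perfectly, because the friction coefficient of soft contacts depends on load, so repeat any important comparisons. If you only have the starting and final forces, rerun rather than interpolate.

Before loading more cheese, run three oil sweeps and check that the force stays within about 5% of 1 N. If you can't control it automatically, reset it before each sweep. Any decline remaining in the cheese alone is probably structural breakdown, so use a fresh portion per replicate and average each sweep number separately, taking the first as closest to the intact product.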